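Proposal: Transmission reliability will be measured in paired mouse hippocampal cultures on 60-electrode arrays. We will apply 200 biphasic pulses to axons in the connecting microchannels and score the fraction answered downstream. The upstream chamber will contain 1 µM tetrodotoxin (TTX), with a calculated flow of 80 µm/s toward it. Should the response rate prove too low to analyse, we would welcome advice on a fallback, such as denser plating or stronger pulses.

Review: This design protects the structure being measured from a potent inhibitor by calculation alone. Where the real passage differs from the modelled one, the inhibitor may arrive anyway, and the experiment ends up measuring its own suppression.

Your channels will be crowded with axons, and TTX probably reaches the stimulated segments despite the nominal flow. Whatever the exact route, expect this treatment to reduce evoked responses to around a tenth of baseline, although that size rests on limited evidence. Reliable connections would be scored as unreliable, and neither extra cells nor extra voltage would address blocked sodium channels. Lower TTX doses are untested.

The fallback, which I would promote to the primary method, is to block upstream excitatory synapses and omit TTX. Use CPP and CNQX at 50 µM each, since axons exposed to them still conduct. Take a drug-free baseline, set the downstream surface about 2 mm above the upstream one, and exclude 20 minutes after handling. Include a sham exchange, and score reliability only after confirming that the upstream response is abolished while the downstream response is retained.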